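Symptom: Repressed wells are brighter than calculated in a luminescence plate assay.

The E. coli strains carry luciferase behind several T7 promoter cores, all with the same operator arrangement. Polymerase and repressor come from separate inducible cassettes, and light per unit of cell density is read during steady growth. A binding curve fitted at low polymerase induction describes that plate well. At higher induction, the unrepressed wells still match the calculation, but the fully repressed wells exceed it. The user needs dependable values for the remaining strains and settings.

Likely cause: Repressed T7 promoters retain a leak proportional to drive, x = T/K_A, where T is polymerase level and K_A is the core's activation constant. Adding repressor will not remove it. A model that falls to background misses this leak, and a fitted constant floor holds only at the drive where it was measured.

Remedy: Refit output as

G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx.

Keep δx linear and outside the fraction, because leak continues growing after activation saturates.

1. Convert inducer doses to relative polymerase and repressor levels, T and R, by expressing a reporter from each cassette.
2. Read every assembled promoter without polymerase. Operators and their junctions can create host promoters. Rebuild any active construct, or add its activity to its background, β.
3. Titrate polymerase on one reference core without repressor. Fit the maximum α, β, K_A and m. Let m vary, expecting about 1.3 for T7.
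4. Hold drive fairly high and raise repressor until the signal flattens. Fit K_R and n from the decline, and calculate δ = (floor − β)/x. Use the cassette calibration to confirm that R is still climbing, since a saturated inducer also flattens the curve.
5. Find each remaining core's K_A from its unrepressed signal at subsaturating polymerase, keeping α, β and m shared.
6. Test a very different core and a second polymerase level at saturating repressor. Floor minus background should lie on one line through the origin when plotted against x. Compare predicted and observed light on log axes so that errors in dim wells show.

Limits: The leak term is empirical, and its transfer across polymerase levels is less well established than across cores, so include both tests. Refit K_R, n and δ after changing the repressor, operator number, operator position or polymerase type. Do not assume transfer to σ70 promoters or when many binding sites deplete free regulator.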